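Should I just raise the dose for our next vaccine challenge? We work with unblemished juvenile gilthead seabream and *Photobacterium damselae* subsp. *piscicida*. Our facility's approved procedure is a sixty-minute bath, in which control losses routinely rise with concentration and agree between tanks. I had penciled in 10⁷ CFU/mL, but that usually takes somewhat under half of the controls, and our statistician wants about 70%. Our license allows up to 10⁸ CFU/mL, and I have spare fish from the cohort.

Yes, raise the concentration, and use the spare fish to decide how far. More bacteria are unlikely to help when entry is the obstacle, as with intact yellowtail kingfish dipped for a couple of minutes. Mortality there stays low and bears little relation to dose, and the remedy is a small tail cut under anesthesia. Your seabream soak for an hour, and their losses already follow concentration reproducibly. The bacteria are evidently getting in, so wounding would add harm and bypass a barrier your vaccine might strengthen.

About three weeks beforehand, bathe unvaccinated fish for the usual hour at 10⁷, 3 × 10⁷ and 10⁸ CFU/mL. Allow roughly 20 fish per level, divided between two tanks, and plate each bath to verify it. Pick the level that gives 60–80% mortality.

Keep exposure time, aeration and temperature unchanged for the trial itself, and handle coded groups identically in replicated tanks. Euthanize fish that become moribund, and run kidney culture and PCR on them and on survivors. Then calculate relative percent survival as usual: 100 × (1 − vaccinated mortality/control mortality).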